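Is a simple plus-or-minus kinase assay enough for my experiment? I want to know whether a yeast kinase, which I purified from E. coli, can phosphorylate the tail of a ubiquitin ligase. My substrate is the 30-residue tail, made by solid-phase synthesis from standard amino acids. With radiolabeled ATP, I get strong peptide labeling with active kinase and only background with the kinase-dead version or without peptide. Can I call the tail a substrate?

Substrates expressed in E. coli can apparently arrive with Ser/Thr phosphate already attached, which can block sites even in a radiolabel assay. Such preparations call for comparing untreated, phosphatase-treated and rephosphorylated material. Your tail was chemically synthesized from standard amino acids, so it never met a host kinase and has no phosphate to remove. The bacterial origin of your kinase does not change that.

Go ahead with the ordinary comparison. Subtract the no-peptide background, compare active with dead kinase across replicates, and report that the isolated tail is a substrate in vitro.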